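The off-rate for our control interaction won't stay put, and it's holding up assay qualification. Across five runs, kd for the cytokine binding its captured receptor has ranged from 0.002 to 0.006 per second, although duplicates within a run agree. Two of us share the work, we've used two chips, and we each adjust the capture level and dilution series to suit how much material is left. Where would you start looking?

I'd start with capture level. On a denser receptor surface, cytokine rebinds before it can wash away, making the off-rate look slower. That would explain why duplicates agree while runs differ.

Before using more material, refit all five runs with the same 1:1 model, referencing and dissociation window. Plot kd against captured RU, marking each point by operator, chip and top concentration. Five runs won't prove a cause, but they should help you work through these in order:

1. If kd falls as capture rises, suspect rebinding, or avidity if the cytokine is a dimer or trimer. Lower the capture to give an Rmax of about 20 to 30 RU and run at 50 to 100 µL/min. A faster kd at higher flow points to rebinding, while density dependence without a flow effect suggests avidity.
2. If kd follows the top concentration, the higher injections may be adding weak or nonspecific binding. Refit using only the range shared by all runs, then fix one series spanning roughly 0.1 to 10 times KD.
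3. If refitting removes the spread, or it follows the operator, compare your procedures. Use receptor-loaded blanks to correct for capture drift, and match the buffer, temperature and stabilisation time.
4. If it follows the chip or date, suspect surface wear or ageing reagents, and try fresh aliquots before a new surface.

To confirm, have one person run three capture levels spanning about tenfold, at 30 and 100 µL/min, on one chip. A single cytokine concentration near five times KD will save material, and ten minutes of dissociation covers your range. If kd levels off at low density, set your capture target there. If it never does, use the lowest reliable density and qualify it as an apparent kd under fixed conditions.

Then lock the method, including a capture window of about ±20%, and repeat across both operators and chips before setting acceptance limits. Freeze single-use aliquots sized for a full run, so the amount left in the tube no longer decides the method.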